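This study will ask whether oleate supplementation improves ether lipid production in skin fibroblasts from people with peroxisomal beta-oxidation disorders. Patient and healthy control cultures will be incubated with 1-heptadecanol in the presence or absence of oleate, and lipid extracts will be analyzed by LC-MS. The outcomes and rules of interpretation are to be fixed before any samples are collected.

Outcomes. PE(O-39:7) and PC(O-37:4) will be two distinct outcomes and will not be pooled. Each will be expressed relative to a class-matched internal standard and protein, less its abundance in vehicle-treated cultures receiving no heptadecanol.

Rationale. A single marker can misrepresent a fatty acid's effect. In HeLa cells lacking HSD17B4, palmitate restores nearly all labeled ether PE although labeled ether PC does not change. In wild-type HeLa, it causes a pronounced PC decrease and a small PE decrease. This behavior is not established for fibroblasts or oleate, so agreement between the markers will be checked here.

Comparisons. In healthy cells, we will calculate each marker's fold change with oleate. A difference exceeding replicate scatter will mean that the markers are not interchangeable. Both will be retained for patient cells regardless. Each supplemented patient culture will be compared with its unsupplemented counterpart and with controls in both media.

Interpretation. PC results alone will not support a finding of failed rescue or pathway inhibition. Recovery limited to PE will be reported as rescue of ether PE.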